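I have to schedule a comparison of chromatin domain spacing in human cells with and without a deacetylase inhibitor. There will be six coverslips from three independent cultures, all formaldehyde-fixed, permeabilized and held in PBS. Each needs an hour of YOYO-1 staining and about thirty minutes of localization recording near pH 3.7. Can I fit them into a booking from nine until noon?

Pseudoreplication would be the usual complaint, but I have three independent cultures. What the timetable omits is any time for moving between conditions. Treating that move as instantaneous assumes that a fixed specimen is indifferent to its speed, which needn't be true.

Dropped straight to about pH 3.6, these nuclei shed roughly 40% of their volume in ten minutes, even without salt. No one knows why. A quick swap would fit the booking, but shorten my distances, perhaps unequally in the two groups.

Taking hours over the descent distorts much less and gives better localizations, so I'll rebook for two until five. From ten o'clock, I'll seal one stained coverslip every half hour in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose. Each gets freshly mixed buffer, since a standing batch turns acidic. That gives every sample four hours, with a spare chamber to confirm the pH before I record.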